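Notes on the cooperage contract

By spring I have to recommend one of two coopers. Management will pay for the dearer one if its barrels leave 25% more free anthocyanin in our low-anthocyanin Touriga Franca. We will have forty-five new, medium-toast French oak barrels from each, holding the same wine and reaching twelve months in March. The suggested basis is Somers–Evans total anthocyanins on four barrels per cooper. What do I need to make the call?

First I need the spread among barrels from a single cooper, because that decides whether a gap between coopers means anything. For this wine after a year in such oak, Somers–Evans anthocyanins have a coefficient of variation (CV, standard deviation over mean) of 30–50%, even within one make. Total phenols and color intensity vary about a tenth as much. With four barrels a side, chance could easily produce a 25% gap and award the contract.

For 80% power at 5% significance, I need roughly 2 × (2.8 × CV/25)² barrels per cooper. A CV of 40% makes that about forty each. Rerunning tubes won't substitute, since repeat assays vary by only around 15%.

Liquid chromatography (HPLC) can give CVs of 3–10% in other barrel-aged reds, so it deserves a pilot. In February I'll choose six matched barrels from one cooper and draw from each twice. I'll run Somers–Evans in triplicate, with first and second draws on different days, and send the same samples for HPLC. Then I'll calculate each assay's between-barrel CV.

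If Somers–Evans comes in at about 10% or under, it stays. If it's higher and my two draws differ as much as the barrels, I'll sort out handling and day-to-day consistency and redo the pilot. If draws match and only Somers–Evans is wide, HPLC is the first thing to try. If draws match and both are wide, I need the large sample. Whichever assay I take, its own CV goes into the formula.

Reading this over, I ask myself, "How much can I bank on HPLC, and what if it's just as scattered?"

I can't bank on it yet. Its tighter figures come from other wines, and the gap is unexplained. If it fails, I'll request the full barrel count. Color intensity won't answer a question about free pigment, so a smaller budget would mean giving management a wider interval. I'm booking the February pilot and keeping all ninety barrels unblended until it's done.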